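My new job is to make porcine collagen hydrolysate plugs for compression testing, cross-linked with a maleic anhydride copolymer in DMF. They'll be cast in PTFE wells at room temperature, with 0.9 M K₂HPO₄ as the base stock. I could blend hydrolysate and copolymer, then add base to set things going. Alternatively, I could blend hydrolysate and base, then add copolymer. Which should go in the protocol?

Using base as a trigger sounds tidy, but it delivers a strong salt solution into a liquid that is about to stop flowing. Any disturbance around the incoming drop then has very little time to heal before bonds make it permanent.

Gelatin peptides form a white precipitate with concentrated K₂HPO₄, probably because they salt out locally, and cross-linking before it disperses leaves weak, patchy gels. My hydrolysate is a close relative, so I suspect it will behave similarly. The first route could then give low compression values that I would mistake for a property of the material.

I'll take the second, since the gelatin precipitate redissolves with mixing and mine may too. One volume of phosphate goes into four of hydrolysate, followed by at least 30 s of thorough mixing, continued until no cloudiness is left. I need to confirm in a spare tube that this hydrolysate really does clear at my concentration. Once it does, I'll add an equal volume of copolymer last, vortex for 5 s and fill the wells straight away.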